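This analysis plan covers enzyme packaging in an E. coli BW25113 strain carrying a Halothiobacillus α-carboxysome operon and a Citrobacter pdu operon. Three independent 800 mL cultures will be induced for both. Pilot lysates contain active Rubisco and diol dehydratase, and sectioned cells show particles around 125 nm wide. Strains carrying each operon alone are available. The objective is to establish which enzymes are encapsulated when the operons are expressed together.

Each culture will be split into two 400 mL portions before lysis, one for each compartment's standard purification. Either procedure alone can miss the other compartment entirely, even when diameters match. Because the cause is unknown, neither protocol will be modified.

The carboxysome portion will be sonicated with CelLytic B, clarified, pelleted at 47,000 × g and separated on 10–50% sucrose. The Pdu portion will be lysed with B-PER II and lysozyme in high-salt buffer, clarified and pelleted at 20,000 × g.

The primary readout will be both enzyme activities in both preparations, supported by blots for both shell families and electron microscopy. Recovery with intact particles in either preparation will support encapsulation. Absence from the other preparation will not count against it. A missing enzyme will be sought in lysate and discarded fractions before any conclusion is drawn.

Selectivity needs verifying in E. coli, so both single-operon strains will undergo both procedures, which will also measure carry-over. Two-colour imaging of intact cells will address shared cargo, which purification cannot exclude.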